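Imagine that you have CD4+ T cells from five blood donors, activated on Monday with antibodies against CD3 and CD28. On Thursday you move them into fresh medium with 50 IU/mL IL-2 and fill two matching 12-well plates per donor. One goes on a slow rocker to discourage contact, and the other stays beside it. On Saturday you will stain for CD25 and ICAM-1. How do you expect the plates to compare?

You should predict that both markers will be lower on the rocked cells. Earlier stimulation and added IL-2 do not lock activation in place. Perhaps clusters sustain it, although that explanation is untested.

Look at brightness across all live single cells, because dimmer cells may still count as positive. For each donor, divide rocked intensity by static intensity and take log2. Negative means the baseline fell. Not every lab sees the same thing, so make this measurement yourself before blaming any other difference on lost contact alone.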